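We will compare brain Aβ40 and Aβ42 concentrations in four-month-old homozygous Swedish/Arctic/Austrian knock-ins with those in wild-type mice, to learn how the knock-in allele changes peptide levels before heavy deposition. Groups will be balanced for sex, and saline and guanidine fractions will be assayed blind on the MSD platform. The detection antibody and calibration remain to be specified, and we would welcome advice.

Review: The groups make different versions of the molecule being measured. When such a difference touches an antibody's binding site, signal per molecule may change. It doesn't follow that the antibody gives the poorer assay, since affinity is only one ingredient of sensitivity.

Here the Arctic substitution lies within the 4G8 epitope, inviting two mistakes. Retreating to 6E10 would forfeit the wild-type measurements, which require recognition of mouse Aβ. Using 4G8 uncritically could understate knock-in levels, making weaker binding look like reduced production.

I recommend 4G8. Besides recognizing the mouse peptide, it appears more sensitive than 6E10 in young homozygous Arctic brain, in spite of the substitution. That ranking is thinly documented and has no established cause, so confirm it on pooled knock-in extract if funds allow. Start with saline fractions undiluted and guanidine fractions at 1:20, match the standards for guanidine, and verify linearity and spike recovery for both analytes. Above all, budget for synthetic Arctic and mouse Aβ40 and Aβ42, and read each genotype against its matching curves.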